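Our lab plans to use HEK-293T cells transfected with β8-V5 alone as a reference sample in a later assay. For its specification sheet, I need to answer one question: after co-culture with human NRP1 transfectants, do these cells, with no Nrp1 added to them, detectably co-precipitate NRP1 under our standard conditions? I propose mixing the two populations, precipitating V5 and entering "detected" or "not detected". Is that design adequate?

Yes, it measures exactly what your sheet asks.

This design causes trouble when a negative is stretched into a claim that the proteins bind only within one cell. Overexpressed β8 can bring down a neighbour's NRP1 once the integrin cells also express Nrp1, albeit on the strength of blots of this one pair that weren't quantified. Someone deciding between cis and trans would therefore need that extra co-culture. Your question specifies integrin cells without added Nrp1. Adding it would create a different sample, whose result couldn't change your entry.

Run the conventional experiment as follows.

1. Transfect separate populations with β8-V5, human NRP1 and empty vector.

2. After 24 hours, trypsinize them and mix the integrin cells with the NRP1 cells. Set up a matching mix with empty-vector neighbours. Co-culture for 48 hours, using your standard ratio and density.

3. Keep some integrin cells and NRP1 cells apart. Lyse them separately and combine the lysates, so you can see whether any association arises in the tube.

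4. Lyse the co-cultures, save input samples, and precipitate V5 from all three preparations with identical washes.

5. Blot inputs and precipitates for NRP1 and V5. Confirm that NRP1 is readily visible in the test input and that the beads recovered integrin, since a failed transfection or precipitation would make a blank meaningless.

6. Normalize any NRP1 signal to recovered β8, and repeat with independent transfections.

A band that both controls lack counts as specific co-precipitation from the co-culture. A similar band with empty-vector neighbours can't be assigned to the neighbours' transfected NRP1, and a similar band in the pooled lysates could reflect association after lysis, so record either finding if it occurs.

A blank would be unsurprising for these cells. If you get one with good inputs and integrin recovery, enter "not detected under standard conditions" and use the sample as planned.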